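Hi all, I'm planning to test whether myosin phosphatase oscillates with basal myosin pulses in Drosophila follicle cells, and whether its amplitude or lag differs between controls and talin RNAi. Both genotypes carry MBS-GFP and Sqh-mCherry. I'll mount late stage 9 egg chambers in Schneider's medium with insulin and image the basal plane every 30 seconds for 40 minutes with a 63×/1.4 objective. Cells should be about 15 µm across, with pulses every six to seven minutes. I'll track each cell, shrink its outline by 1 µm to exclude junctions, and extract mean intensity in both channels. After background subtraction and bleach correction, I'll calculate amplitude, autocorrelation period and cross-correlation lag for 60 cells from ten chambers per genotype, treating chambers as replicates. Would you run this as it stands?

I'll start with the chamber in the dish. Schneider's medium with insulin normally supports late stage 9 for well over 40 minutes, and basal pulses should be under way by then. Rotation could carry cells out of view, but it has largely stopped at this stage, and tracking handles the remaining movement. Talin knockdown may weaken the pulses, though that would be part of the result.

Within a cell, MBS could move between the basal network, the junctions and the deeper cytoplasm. I need to sort those movements by whether my measurement can see them. Arrival from deeper cytoplasm raises the mean, and so does arrival from the excluded junctions. Movement from one part of the basal network to another leaves it unchanged, as long as both parts lie inside my outline, which is still 13 µm across. Contraction adds the opposite problem, since squeezing the same protein into a smaller area raises the mean without recruitment. So I could miss a real pulse or record a spurious one.

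No amount of thinking about the setup will tell me which movement dominates. Going by the little that has been measured in this tissue, the answer is movement within the basal surface. Phosphatase rises and falls locally with myosin's period, while the average across the cell stays almost level.

I therefore wouldn't rely on the trimmed means. I'd keep the 30 second frames and ten chambers per genotype, but measure both channels in a fixed square a few micrometers wide, placed within the brightest medial patch of time-averaged myosin. That trace would give amplitude, period and lag, with the whole-cell mean alongside for comparison. In the first few control cells, I'd check that the surroundings dim as the patch brightens, which redistribution predicts and uniform contraction does not.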